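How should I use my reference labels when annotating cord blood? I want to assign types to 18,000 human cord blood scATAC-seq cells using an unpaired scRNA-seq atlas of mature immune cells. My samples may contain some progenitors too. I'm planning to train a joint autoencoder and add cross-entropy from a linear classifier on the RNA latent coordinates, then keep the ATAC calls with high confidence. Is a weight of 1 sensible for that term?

Start with a weight of zero. That term usually yields no clear improvement on shared types, and it hurts GLUE. Only with scDML, where the gain is large, would I include it by default.

Your confidence filter is another reason for care. A progenitor has no correct label in a mature-cell atlas, and for roughly half of methods supervision makes such wrong calls more confident.

Run GLUE or bindSC without labels, then fit kNN with k = 30 on the embedded RNA cells and apply it to the ATAC cells. Both methods still struggle with missing types, so it may be useful to run scGCN first and manually annotate cells whose predictions are weak and scattered.

Could some other weight help? That hasn't been settled, but you can test it on annotated blood ATAC data. Try zero and a few positive weights, each with several seeds and the identical kNN readout, and measure balanced accuracy on held-out donors. Keep zero unless another weight beats it by more than the seeds vary, without inflating confidence on types absent from the atlas.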